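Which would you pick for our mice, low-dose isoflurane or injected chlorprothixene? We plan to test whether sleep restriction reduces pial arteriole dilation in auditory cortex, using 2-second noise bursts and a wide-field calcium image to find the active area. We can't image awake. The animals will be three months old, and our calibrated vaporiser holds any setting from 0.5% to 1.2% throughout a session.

People usually fear that isoflurane will open the vessels too far beforehand, but that blunting is reported above about 1.5%, beyond your range. I'd look harder at the option whose reputation comes from a different measurement. A drug can spare a signal and still disable the tissue that receives it. You would then find a bright calcium patch, measure almost motionless arterioles in both groups, and wrongly decide that lost sleep has no effect.

That is the risk with chlorprothixene: evoked dilation can nearly vanish while the wide-field response looks ordinary, perhaps through an action on smooth muscle receptors. Published experience is mixed, so treat it as a possibility to check.

Pick isoflurane, hold it at about 1% in both groups, and don't add the sedative. Dilation should be as large as in awake mice or larger, though slower, so take your timings from anaesthetised pilots. After diameters settle, verify in rested controls that noise produces clearly more widening than silence.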